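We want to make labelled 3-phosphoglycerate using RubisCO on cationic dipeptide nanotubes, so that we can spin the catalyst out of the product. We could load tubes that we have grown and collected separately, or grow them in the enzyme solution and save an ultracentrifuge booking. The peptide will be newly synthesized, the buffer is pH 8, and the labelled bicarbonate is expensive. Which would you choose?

The routes look as if they end in the same place, but one takes the catalyst through a stage when its support is still individual molecules. A substance can be a good surface for a protein and yet interfere with it when dissolved, so the history of a preparation can determine its activity.

These dipeptides are such a case: RubisCO is inhibited by the monomers and works well on the tubes. The shortcut gives around tenfold less active enzyme per milligram of scaffold, so in a fixed reaction time much of your label could go unused.

Book the centrifuge, and keep the enzyme out until the tubes are made and the monomer is gone. Briefly sonicate 10–20 mM peptide and let it stand for three days at room temperature. An hour at about 400,000 g and 4 °C brings down the tubes, leaving monomer to be poured off. Resuspend in fresh buffer, bind RubisCO for 16–20 hours at 4 °C, and pellet again before starting the synthesis.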